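A plant biologist would naturally assume that an estradiol-inducible gene does nothing until estradiol arrives. But when the gene makes the hormone auxin, background expression alone can push cells to grow into callus. The solvent control has already received a dose, and induction seems to achieve little.

The general difficulty is that repression can be incomplete, and a sensitive readout can turn the remainder into a convincing positive.

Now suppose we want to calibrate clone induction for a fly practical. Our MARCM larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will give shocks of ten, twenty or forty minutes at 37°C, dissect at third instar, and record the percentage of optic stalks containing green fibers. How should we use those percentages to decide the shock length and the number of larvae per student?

Notice that this calibration takes the bottom of its scale on trust. If the resting state already produces signal, the response to induction is obscured. Our Gal80-bearing cells correspond to the plant cells in solvent, and our readout is extremely sensitive, because a single fiber makes a stalk positive. One consistently labeled structure would make every shock look perfect. We would choose the shortest and give the students too few larvae.

That structure exists, although you couldn't have deduced it from the plants. Bolwig's nerve expresses GFP despite Tub-Gal80, by an unknown mechanism, so a preparation with no clones should still have one bundle passing through the stalk into the brain. Include unshocked larvae of the full genotype to learn its appearance. Exclude it, and call a preparation positive only when axons lead back to green cell bodies in the disc. Choose a shock that gives sparse clones by that standard, and use its corrected success rate to allot the larvae.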